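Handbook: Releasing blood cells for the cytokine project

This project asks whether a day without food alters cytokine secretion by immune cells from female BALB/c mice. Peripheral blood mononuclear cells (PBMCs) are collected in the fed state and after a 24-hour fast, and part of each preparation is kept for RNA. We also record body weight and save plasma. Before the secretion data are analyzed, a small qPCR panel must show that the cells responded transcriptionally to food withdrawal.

1. Measure Srebf1, Insig1 and Scd1, and look for all three to decrease. Falling insulin turns down the lipid synthesis pathway controlled by SREBP-1. The PPARα targets used in human PBMCs can make a good mouse fast look unsuccessful: at 24 hours, Cpt1a and Slc25a20 show no clear rise, and Plin2 falls.

2. Pilot the panel in our animals. The evidence is limited to young adult male C57BL/6 mice, and other labs' results are mixed, so it may not hold in BALB/c females. Use the pilot to confirm directions, estimate effect sizes and check that fed expression leaves room to measure a drop.

3. Validate any extra marker in mouse PBMCs. Genes induced in fasted liver, such as Lpcat1, can stay flat or fall in these cells, and some human markers may be undetectable.

4. Collect the fed sample two hours after lights-on. About a week later, sample the same mice at that hour after the 24-hour fast. This matches time of day and puts the baseline soon after nighttime feeding. Partly fasted controls could conceal the decrease.

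5. Calculate ΔCt as target Ct minus mean reference Ct, then ΔΔCt as fasted minus fed ΔCt. The fold change, 2^(−ΔΔCt), should be below one. Judge the whole group, because mice that start low tend to fall less.

6. Confirm the fast independently of the RNA. Glucose and insulin should drop. Blood β-hydroxybutyrate near 1 mM and roughly 13% weight loss are guides to check in our strain.

7. Release the samples when the physiology agrees and the three genes fall, even if Cpt1a is flat or Plin2 is down. If the panel stays flat despite a verified fast, examine baseline feeding, detection limits and cell composition. Bulk RNA cannot distinguish regulation within cells from a changed mixture of cells.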